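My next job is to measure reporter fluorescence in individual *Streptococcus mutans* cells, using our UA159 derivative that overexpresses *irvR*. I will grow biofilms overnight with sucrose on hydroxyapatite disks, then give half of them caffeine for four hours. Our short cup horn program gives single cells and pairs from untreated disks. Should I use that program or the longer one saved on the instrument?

Caffeine toughens this strain's sucrose-grown biofilms within four hours, so a program that just disperses controls leaves large aggregates in treated samples. I'll run about three disks per group on the short program, then inspect the suspensions and disks microscopically.

If clumps or residue remain, I'll try adding cycles, imaging and plating both groups at each step. I can't assume that the longer program spares viability or fluorescence. Every disk will get the shortest program that disperses the tougher group without lowering viability. If none does, I'll image intact biofilms instead.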